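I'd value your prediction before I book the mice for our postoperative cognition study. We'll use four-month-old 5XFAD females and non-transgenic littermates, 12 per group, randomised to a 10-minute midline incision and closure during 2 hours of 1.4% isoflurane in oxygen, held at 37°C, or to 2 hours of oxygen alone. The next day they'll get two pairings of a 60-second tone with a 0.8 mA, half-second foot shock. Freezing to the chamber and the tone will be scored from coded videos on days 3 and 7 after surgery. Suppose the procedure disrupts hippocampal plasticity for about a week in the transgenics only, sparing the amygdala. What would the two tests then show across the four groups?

Timing sets the prediction. Conditioning on day 1 falls well inside the week of impaired plasticity, so the context memory would be poorly formed, and recovery around day 7 would not restore it. Tone conditioning depends mainly on the amygdala, provided the shock overlaps or immediately follows the tone.

Altered movement could distort freezing. However, isoflurane largely clears within hours, and soreness from a small incision fades over roughly one to two days, before testing begins. Residual soreness would tend to increase immobility, opposing the predicted deficit. Hyperactivity sufficient to mimic amnesia should also reduce tone freezing and appear in pre-shock activity, while oxygen-only transgenics control for genotype.

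Saturation is also unlikely to hide the effect. Two shocks total only one second at 0.8 mA, which should give roughly 40 to 60% contextual freezing in controls. A few unreinforced minutes on day 3 may cause modest extinction, but probably too little to erase the difference.

Operated 5XFAD mice should therefore freeze less to the chamber on both days than the other three groups, giving a genotype-by-procedure interaction. The two littermate groups should be alike, with oxygen-only 5XFAD mice similar or slightly lower at this age. Tone freezing should be comparable across all four groups on both days.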